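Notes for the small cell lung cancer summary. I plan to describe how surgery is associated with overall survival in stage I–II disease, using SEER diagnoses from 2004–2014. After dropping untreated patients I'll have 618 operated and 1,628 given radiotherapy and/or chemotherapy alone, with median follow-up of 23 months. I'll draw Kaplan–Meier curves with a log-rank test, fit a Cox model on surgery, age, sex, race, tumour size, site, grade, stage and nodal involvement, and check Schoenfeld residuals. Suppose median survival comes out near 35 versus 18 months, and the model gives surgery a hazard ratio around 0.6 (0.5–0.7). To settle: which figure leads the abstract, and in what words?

The obvious reading is that operated patients live longer, with about a 40% lower death rate after adjustment.

Could guaranteed survival time explain that? Patients must live long enough to reach surgery, but the wait is usually weeks, and the comparison group also had to survive until treatment. That cannot plausibly account for a 17-month gap. Selection matters more: operated patients tend to be fitter and more accurately staged, and the model lacks performance status, lung function and comorbidity. This could inflate any apparent benefit considerably, but the stated aim is to describe an association, which it leaves intact.

Lead with the adjusted hazard ratio, provided the Schoenfeld residuals look acceptable, and give the medians for scale. Wording: "Among 2,246 treated patients with stage I–II disease, surgery was associated with longer overall survival than radiotherapy and/or chemotherapy alone (adjusted hazard ratio for death 0.6, 95% CI 0.5–0.7; unadjusted median survival 35 versus 18 months)." Put unmeasured fitness in the limitations. The association holds as worded.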